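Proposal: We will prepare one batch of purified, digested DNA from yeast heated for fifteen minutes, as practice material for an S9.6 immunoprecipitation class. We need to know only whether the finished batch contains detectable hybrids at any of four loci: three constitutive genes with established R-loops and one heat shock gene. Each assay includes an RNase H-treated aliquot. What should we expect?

Review: Antibody specificity, the standard objection, is covered by the RNase H aliquots. I also considered the unfixed extraction, because processing tends to erase tenuous associations. Detergent can, for instance, rinse the ARP2/3 protein complex out of leaf cells during staining. Here, heat-induced hybrids may well go missing, probably by coming apart during purification.

That misleads only someone inferring what the living cells contained. You are asking what remains in the tube, and any hybrid lost in preparation is equally unavailable to your students.

Expect signal at the constitutive genes and possibly none at the heat shock gene. Proceed as proposed, and give the class whichever locus shows the clearest RNase H-sensitive enrichment.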